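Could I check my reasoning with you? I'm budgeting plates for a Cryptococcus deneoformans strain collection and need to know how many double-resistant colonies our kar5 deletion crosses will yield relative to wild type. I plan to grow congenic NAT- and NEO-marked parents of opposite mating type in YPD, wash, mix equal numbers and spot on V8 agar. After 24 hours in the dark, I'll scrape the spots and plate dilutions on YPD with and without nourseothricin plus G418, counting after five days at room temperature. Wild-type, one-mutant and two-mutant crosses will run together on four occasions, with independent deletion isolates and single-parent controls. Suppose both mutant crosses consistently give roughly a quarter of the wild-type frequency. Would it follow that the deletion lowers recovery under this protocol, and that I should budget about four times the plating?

The quantity needed for this budget is the number of double-resistant colonies recovered from a given amount of plated material, and the experiment measures that directly. The question is whether some difference between the crosses, apart from the deletion, could produce the shortfall.

Kar5 is associated with nuclear fusion, while a double-resistant colony requires cell fusion followed by survival and growth with both markers retained. At room temperature, such colonies could include dikaryotic growth as well as diploids. A lower count therefore cannot identify which step is impaired. That would undermine a claim about cell fusion or karyogamy, but the proposed conclusion concerns only recovery. Likewise, mutant products that grow too slowly to appear by day five are truly unavailable under this protocol.

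Unequal parental viability or growth on V8 could alter the frequency, but equal inputs and counts on drug-free YPD account for much of that, and any remaining effect of the deletion would also apply during collection building. Congenic parents and independent deletion isolates make a background mutation unlikely. Single-parent controls address spontaneous resistance and drug breakthrough, while running the crosses together on four occasions covers variation in V8 batches and room conditions.

The similar reduction in one-mutant and two-mutant crosses might seem suspicious, since a wild-type partner could be expected to supply the missing protein. However, a function may be needed in both partners or be sensitive to dosage, so the pattern is not contradictory. Its explanation does not affect the arithmetic. Scaling should also hold, because spreading four times as much suspension over four times as many plates leaves crowding and drug exposure unchanged.

It is reasonable to conclude, with fairly high confidence, that the deletion lowers recovery of double-resistant colonies under these conditions. The risk that an artefact would mislead the budget appears small, so the work can go ahead as planned, with roughly four times the plating for either mutant cross as an estimate of the average requirement.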